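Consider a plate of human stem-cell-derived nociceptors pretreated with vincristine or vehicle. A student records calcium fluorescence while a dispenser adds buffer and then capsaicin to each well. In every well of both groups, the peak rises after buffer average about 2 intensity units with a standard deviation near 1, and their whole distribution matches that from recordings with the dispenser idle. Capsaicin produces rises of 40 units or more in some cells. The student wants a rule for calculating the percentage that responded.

The rule follows from what contributes to a measured rise.

1. Define ΔF as the smoothed peak after an addition minus the baseline just before it. This removes differences in resting brightness between cells.

2. An inactive cell still tends to have a small positive ΔF, because taking a peak picks out the largest random fluctuation. Call the mean of this noise m and its standard deviation s.

3. A capsaicin response must exceed what noise usually produces. The value m + 3s excludes nearly all inactive cells, although the exact error rate depends on the shape of the noise distribution.

4. Buffer is used to estimate m and s, so we must ask whether it contributes anything else. Suppose a fraction p of cells responds to the moving liquid with an added amplitude A. The buffer mean becomes m + pA, and its variance becomes approximately s² + p(1 − p)A².

5. If p were 0.1 and A were much larger than the noise, the mean plus three standard deviations would be about 0.1A + 0.9A, or A. The threshold would be as large as a real response and would hide capsaicin responders. When pretreatment has that effect, one limits the threshold to a fixed boundary between untreated noise and clear signals, and reports buffer responses above that boundary separately.

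6. On this plate, dispensing buffer gives the same distribution as leaving the dispenser idle, with or without vincristine. Thus p is effectively zero, the extra terms vanish, and the buffer values estimate m and s directly. The usual threshold needs no adjustment.

7. For each well, calculate mean(buffer ΔF) + 3 × SD(buffer ΔF). Here that is about 2 + 3 × 1 = 5 units, far below the clear capsaicin rises.

8. Count the cells whose capsaicin ΔF exceeds their well's threshold, divide by all cells analyzed in that well, and multiply by 100. These are the percentages to compare between pretreatments.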